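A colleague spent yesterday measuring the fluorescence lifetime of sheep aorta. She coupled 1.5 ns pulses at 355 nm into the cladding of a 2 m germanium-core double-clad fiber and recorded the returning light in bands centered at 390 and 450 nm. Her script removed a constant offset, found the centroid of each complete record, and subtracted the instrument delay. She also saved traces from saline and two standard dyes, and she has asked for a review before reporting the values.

Most people would first do as she did, trusting the emission filters to isolate the tissue. But this fiber fluoresces in both bands, so her centroids include its light.

She probably needs no replacement fiber. With cladding excitation, the background comes mainly from the launch end, likely because light entering the core is quickly absorbed while cladding light barely overlaps it. The aorta's pulse follows this burst by Δt = 2nL/c, where n is the group index, L the length and c the speed of light. That is about 20 ns here. A burst carrying a fraction f of the signal advances the centroid by roughly fΔt, so even 5% costs about 1 ns.

I recommend the following reanalysis.

1. Confirm that the launch puts as little light as possible into the core and that the burst does not saturate the detector.
2. Overlay saline and aorta records. The later pulse, absent from saline, is the tissue. About 1.6 m can separate the two with fast electronics, so 2 m is promising.
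3. Start a time gate in the valley, preserving the entire tissue rise and five to seven lifetimes of decay. Remove the constant offset.
4. Inspect saline within that gate. If it is still falling, subtract it or repeat with a longer fiber.
5. In each band, gate the first dye likewise and set t₀ to its centroid minus its known lifetime.
6. Compute τ = ΣtI(t)/ΣI(t) − t₀ from the gated signal I(t). Report it as an intensity-weighted mean.
7. Verify that the second dye returns its accepted lifetime and that changing the probe distance leaves τ unchanged.

These checks matter because support for the approach comes from a single system. She should also look for fluorescent glue or sheathing at the tip, whose light would arrive with the aorta's and survive the gate.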